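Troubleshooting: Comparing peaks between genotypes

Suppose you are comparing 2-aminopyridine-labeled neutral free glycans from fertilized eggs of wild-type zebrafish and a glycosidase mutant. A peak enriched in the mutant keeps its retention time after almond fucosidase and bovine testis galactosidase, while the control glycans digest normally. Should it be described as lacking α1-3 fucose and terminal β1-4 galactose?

Both residues could still be there. Egg glycans with a presumed Galβ1-4Gal cap can resist both enzymes, to an extent not yet measured, and uncapped controls won't reveal this.

Check the LC-MS composition. Hexoses beyond the core and one galactose per antenna suggest a cap. Test both enzymes on an authentic capped, fucosylated standard, confirming by MS that the capped antenna is cut. In either genotype, claim absence only with such a validated digest or independent structural evidence, such as NMR. Until then, record the peak as "resistant, unresolved".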